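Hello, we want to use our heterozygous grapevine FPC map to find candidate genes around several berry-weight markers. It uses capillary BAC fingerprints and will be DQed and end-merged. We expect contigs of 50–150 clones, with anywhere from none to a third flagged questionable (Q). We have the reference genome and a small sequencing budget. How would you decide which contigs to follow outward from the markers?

I'd first ask whether your quality control knows anything that the assembly didn't. A backup that works like the original shares its blind spots. Electrophysiologists meet this when calcium and its chemical relative strontium both fail to open a mutant channel, although cadmium shows that it works.

The DQer merely retries band matching at stricter cutoffs. A strongly matching false join from the initial build can survive that, and even a rebuild at 1e-60, leading you to candidates on another chromosome.

Those leftover Q clones can be your warning. Divide them by each contig's clone total, and inspect first above about 20%. Not every lab finds this predictive, so compare a few random low-Q contigs. Sequence BAC ends along each, mask repeats and align them to the reference. If two or more clones land on each of two chromosomes, or in distant clusters, split by those anchors and follow only the piece containing your marker.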